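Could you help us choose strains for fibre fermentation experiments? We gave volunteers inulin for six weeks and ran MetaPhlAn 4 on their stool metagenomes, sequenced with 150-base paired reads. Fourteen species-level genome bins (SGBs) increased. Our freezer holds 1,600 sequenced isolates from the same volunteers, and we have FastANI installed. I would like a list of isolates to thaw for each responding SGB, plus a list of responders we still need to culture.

Both lists depend on what MetaPhlAn calls your isolates. It detects marker genes, so it can report every isolate in a bin under a different SGB from the nearest whole-genome match, even with matching databases. Using FastANI alone, you could thaw the wrong organisms or spend months culturing something you already own.

1. Run FastANI against each SGB's centroid, or a representative where none exists, from the release behind your profiles. Provisionally accept the best hit above 94% identity and 30% aligned fraction, calculated as matched fragments divided by total query fragments. These are working cutoffs for gut bacteria.

2. Select every failed genome and three to five random members of every assigned bin. That number is untested, so sample more if you can. Include strong matches and bins outside your fourteen, since their isolates may be reported as responders.

3. Simulate 150-base paired reads from each genome separately at tenfold coverage, using ART's HiSeq 2500 model.

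4. Profile them with exactly the version, database and settings used for the stool. Expect one dominant SGB. Investigate several substantial hits for contamination or ambiguous markers.

5. Cross-tabulate the labels and keep agreements. When all tested members receive the same alternative, relabel the whole bin. When results are mixed, profile every member and decide individually. No general mismatch rate is established, so use this table to measure yours.

6. Give genomes that failed FastANI their profiler label, and exclude those neither method assigns.

7. Save both labels and the final choice. Match to your responders using MetaPhlAn's exact identifiers, including any group suffix.

8. Revisit frequently cultured bins that never appear in stool profiles. If their own simulated reads go undetected, their abundance, and hence their response to inulin, is unknown.

Thaw isolates whose final labels match responders. The unmatched responders become your culturing targets. These labels connect your freezer to your profiles without settling which taxonomy is correct.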